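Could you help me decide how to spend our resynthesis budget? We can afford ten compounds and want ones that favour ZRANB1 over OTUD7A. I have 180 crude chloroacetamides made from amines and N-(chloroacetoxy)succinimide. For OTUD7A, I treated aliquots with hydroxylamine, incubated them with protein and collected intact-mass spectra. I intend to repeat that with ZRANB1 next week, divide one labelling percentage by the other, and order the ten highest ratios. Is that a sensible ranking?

First establish that you can measure ZRANB1, because carried-over hydroxylamine can wipe out its signal even though OTUD7A tolerates it. Under your full assay conditions, compare its absolute signal with DMSO, hydroxylamine alone, and amine-free reaction mixture both quenched and unquenched. If hydroxylamine lowers the signal, leave it out, provided the unquenched blank shows mostly unmodified protein, with little at +76 Da.

Ratios between quenched and unquenched screens cannot demonstrate selectivity. Choose your ten by ZRANB1 labelling alone, checking reagent-only wells and rejecting multiple adducts. Then compare the purified compounds on both enzymes under identical conditions.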